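In a well of electroporated mast cells, perhaps half carry the plasmid. The rest still secrete when stimulated, so a whole-well measurement loses about half of the introduced gene's effect. An active gene can look unimportant.

T cell purification kits also fall short, but selectively. They remove unwanted cells by surface markers, which immature natural killer cells lack, so this subtype remains and divides in the culture. In both cases, cells untouched by a procedure keep functioning, while the analysis assumes that none exist.

**Worked case**

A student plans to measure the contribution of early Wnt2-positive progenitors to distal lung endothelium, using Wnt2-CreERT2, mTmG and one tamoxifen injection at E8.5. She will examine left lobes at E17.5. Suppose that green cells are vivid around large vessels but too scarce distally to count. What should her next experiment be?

Her count equates the cells exposed to a treatment with the cells changed by it. Wherever these differ, the population's role is understated. Unrecombined progenitors correspond to the plasmid-free mast cells and, as with the kit, the shortfall can be uneven among subtypes. She might dismiss a real source of capillaries. Enriching for green cells wouldn't help, because the missing descendants were never marked.

She should compare reporters. Sharing the Rosa26 locus doesn't prevent a more than tenfold gap in recombination, and with Wnt2-CreERT2 the weaker-looking R26R-EYFP greatly outperforms mTmG. This is an empirical ranking, with no established mechanism. She should breed littermates carrying either reporter, pulse them together, and measure the labelled fraction of live lung cells in several litters. She should then count distal endothelium in thick, anti-GFP-stained EYFP sections, treating the result as a minimum contribution.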